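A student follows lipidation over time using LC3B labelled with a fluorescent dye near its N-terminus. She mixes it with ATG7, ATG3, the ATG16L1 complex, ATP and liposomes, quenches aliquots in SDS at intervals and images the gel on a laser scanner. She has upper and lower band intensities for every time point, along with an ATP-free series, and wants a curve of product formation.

**Does lower-band fluorescence equal product?**

It may not. ATG7 makes soluble AMPylated LC3B, which carries the same dye and can migrate alongside LC3B-II, inflating the curve.

**Which control would reveal this?**

She should omit ATG3, which prevents lipidation while allowing AMPylation. Her ATP-free series prevents both.

**How should she measure each point?**

She should pellet the liposomes before adding SDS (about 180,000 × g, 30 minutes), remembering that conjugation can continue meanwhile. After scanning equal proportions of pellet and supernatant, she divides the lower pellet band by all LC3B fluorescence in both.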